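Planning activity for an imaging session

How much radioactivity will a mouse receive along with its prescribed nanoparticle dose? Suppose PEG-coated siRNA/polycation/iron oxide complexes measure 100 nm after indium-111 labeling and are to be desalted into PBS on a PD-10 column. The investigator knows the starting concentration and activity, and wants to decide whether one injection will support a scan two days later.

Injected activity comes from whatever survives preparation, so starting values mislead. As known from one PEG-coated iron oxide platform carrying nonradioactive indium, the desalted pool contains micron-scale aggregates alongside the small complexes. Remove them with a sterile 0.22 µm filter, which passes about four fifths of the material, then measure the filtrate's carrier concentration and activity per milliliter.

Dose per kilogram times body mass, divided by that concentration, gives the volume. Multiply by activity per milliliter and allow for decay. Schedule the scan if the volume is permissible and the remaining activity suffices.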